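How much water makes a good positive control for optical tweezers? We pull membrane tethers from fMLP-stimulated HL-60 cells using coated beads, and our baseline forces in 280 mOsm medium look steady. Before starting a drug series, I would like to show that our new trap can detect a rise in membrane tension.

Most people would try one volume of water, but that could make a working trap look insensitive. Stimulated HL-60 cells can accommodate 140 mOsm while keeping their tether force and polarity. The compensation belongs to the cell, so it matters whichever instrument holds the tether.

Calibrate the trap independently, then test one, two and three volumes of water in separate chambers. These give 140, about 93, and 70 mOsm. Include fMLP in the water at its working concentration. Watch the leading edges, since their survival suggests continued buffering. Record static force from single tethers on each cell before dilution and about five minutes later.

Your positive control is the gentlest treatment that consistently increases force within cells. At 70 mOsm, expect polarity to collapse and force to climb from around 40 pN to 55–60 pN, so make sure your trap can hold that load.

Results differ among labs, and the threshold between 140 and 70 mOsm is unknown. Establish it in your chambers before testing drugs.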